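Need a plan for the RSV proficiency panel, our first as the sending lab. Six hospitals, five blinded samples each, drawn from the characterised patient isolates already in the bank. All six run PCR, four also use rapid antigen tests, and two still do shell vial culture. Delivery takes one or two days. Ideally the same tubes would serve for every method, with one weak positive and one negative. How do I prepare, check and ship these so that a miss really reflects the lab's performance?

Send live, sucrose-stabilised virus on dry ice, which lets one tube serve all three methods. I'd use a strong RSV A, a moderate A, a moderate B, a weak positive and a negative. Score the weak sample for PCR only, since antigen tests are far less sensitive.

Grow low-passage isolates in HEp-2 cells at BSL-2, confirm subgroup, and exclude other respiratory viruses and mycoplasma. Ask each site for its platforms and volumes, then dilute in a sucrose-containing transport medium compatible with every kit. Include uninfected human cells throughout so sample adequacy controls pass. Start around Ct 18 to 20 for the strong sample, 22 to 24 for the moderates and 31 to 33 for the weak, then adjust using a frozen pilot on the participants' methods. Moderates should sit about tenfold above the least sensitive antigen kit's limit and culture reliably.

Dispense negatives first, then well-mixed positives, in roughly 1 mL aliquots. Make about 30 of each, snap-freeze the same day, store at minus 80°C and code differently for each hospital.

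Test ten tubes per positive by PCR, aiming for a standard deviation within 0.5 cycles and every weak replicate detected. Check all five samples by each method after thawing, and again after three days in a packed shipping box. If only infectivity falls short, send the culture labs separate tubes with 25% sucrose.

Ship on a Monday or Tuesday as UN3373, triple packed, with a logger and four days of dry ice, labelled UN1845. Use gasketed tubes in sealed bags because carbon dioxide acidifies the medium. Ask sites to record arrival condition, store at minus 80°C or test on receipt, thaw once rapidly and inoculate cultures immediately. Tell the culture labs not to refrigerate the tubes, since some patient isolates lose their infectivity within a day at 4°C while remaining PCR-positive.

Fix the scoring rules beforehand, and send a seventh panel on a courier round trip. Count a miss only if that panel and your retained tubes pass and the site's shipment stayed frozen, then offer a recoded replacement.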